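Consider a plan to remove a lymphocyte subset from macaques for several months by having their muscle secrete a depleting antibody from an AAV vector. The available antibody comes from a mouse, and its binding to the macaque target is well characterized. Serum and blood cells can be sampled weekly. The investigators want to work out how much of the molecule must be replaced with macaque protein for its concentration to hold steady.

Let muscle supply antibody at rate P per unit volume. With ordinary clearance constant k and extra clearance a from anti-drug antibodies (ADA), concentration follows dC/dt = P − (k + a)C, settling at P/(k + a).

Persistence therefore requires continued production and modest a. Ancestry cannot supply that number: rhesus antibodies can provoke ADA, and mouse variable domains sometimes provoke little, for unknown reasons. Measure before grafting or immunosuppressing.

Give two or three macaques of your intended infection status intramuscular AAV9 carrying miR-142 sites and the unchanged variable domains on rhesus IgG1-LS. Track C, ADA and targets through week 13. If C plateaus with targets absent, keep that construct.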